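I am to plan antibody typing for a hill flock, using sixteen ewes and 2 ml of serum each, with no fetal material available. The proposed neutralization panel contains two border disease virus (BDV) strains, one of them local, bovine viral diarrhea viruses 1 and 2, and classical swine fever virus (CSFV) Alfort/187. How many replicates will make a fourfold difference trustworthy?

Before counting wells, I notice that one whole species rests on a single example. Anything that recognises fine structure can miss a close relative, and will miss it in every replicate. I remember the fly antibody that binds only one species' germ cell marker, making occupied regions of hybrid ovaries look vacant.

My equivalent is Alfort/187, which is genotype 1. Sheep with a CSFV-related ovine pestivirus can neutralize it less well than BDV, despite titers in the thousands against genotype 2, possibly because surface E2 epitopes vary. The evidence is slim, but I could end up with a reproducible, wrong BDV diagnosis.

So I will keep routine replication and spend the spare serum on breadth, since no lone strain speaks for CSFV. The genotype 2 strains Diepholz and Catalonia01 both go into round one, as they can differ eightfold, along with the ovine virus if obtainable. I will compare each species' highest endpoint without averaging genotypes, require a fourfold lead across animals, and refer a CSFV lead to the veterinary authority.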